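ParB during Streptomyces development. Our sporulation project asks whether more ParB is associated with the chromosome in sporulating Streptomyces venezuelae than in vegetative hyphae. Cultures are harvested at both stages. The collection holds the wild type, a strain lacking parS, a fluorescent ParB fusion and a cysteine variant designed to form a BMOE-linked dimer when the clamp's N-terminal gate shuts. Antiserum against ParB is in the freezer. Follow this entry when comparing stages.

1. Measure association directly by ChIP-qPCR on hydrolysis-proficient ParB, because gate cross-linking reports only current conformation. In Bacillus subtilis, much of the ParB at parS is apparently open, so the cellular dimer is barely detectable despite strong binding.
2. Leave the catalytic residues intact. Blocking CTP hydrolysis strengthens the B. subtilis dimer, but those clamps close largely without parS, so the signal overstates loading.
3. Precipitate untagged protein with the antiserum, since tags can reduce enrichment.
4. Divide recovered DNA by input at each parS site, its flanks and a distant locus. Process the strain lacking parS at both stages to establish background.
5. Compare totals by integrating background-subtracted ChIP-seq signal across whole enriched regions, ideally with a spike-in. Peak height changes with spreading, so choose windows from the profiles and report relative occupancy.
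6. Image the fraction of ParB fluorescence in foci as an independent check.

Streptomyces gates may behave differently. Before using the cysteine variant for conformational work, test whether its signal separates cells with and without parS.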